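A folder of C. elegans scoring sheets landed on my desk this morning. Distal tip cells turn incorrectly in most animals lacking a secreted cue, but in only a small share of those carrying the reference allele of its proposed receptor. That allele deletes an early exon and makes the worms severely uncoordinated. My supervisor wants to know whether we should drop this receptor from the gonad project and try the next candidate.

Penetrance reflects what an allele leaves working, so it reveals a gene's full contribution only when no functional protein remains. An early exon deletion may spare a transcript that starts farther downstream. The movement defect does not reassure me, because neurons could need a different isoform or more protein than the gonad does.

I will map the deletion against every transcript, then blot larvae at the turning stage alongside wild type. The antibody must recognize the products that could survive. If any persist, or the blot is inconclusive, I will remove the whole coding region and check for protein loss before we abandon the gene.

The deciding experiment is one scoring session with wild type, the reference allele, the new null and the cue null. I will record both the frequency and the severity of wrong turns, confirm them with a fluorescent tip cell marker, and check a second null isolate. Matching defects would support keeping this receptor in the cue's pathway. A null that remains mild would justify testing other candidates in that background.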